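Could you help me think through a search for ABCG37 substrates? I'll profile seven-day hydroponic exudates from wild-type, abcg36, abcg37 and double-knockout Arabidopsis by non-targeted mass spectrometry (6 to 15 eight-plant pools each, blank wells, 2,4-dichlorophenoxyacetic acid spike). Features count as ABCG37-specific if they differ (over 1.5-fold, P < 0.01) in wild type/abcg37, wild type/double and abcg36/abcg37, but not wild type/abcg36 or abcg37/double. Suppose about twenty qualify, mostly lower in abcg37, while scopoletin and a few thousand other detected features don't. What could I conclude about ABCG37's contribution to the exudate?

I first wonder what differs between genotypes besides transport. The spike corrects for analytical recovery, but root mass wouldn't cancel. However, roots small enough to cause a 1.5-fold drop in both lines lacking ABCG37 should push hundreds of features through the filter. Twenty among thousands argues against that.

Could five comparisons hide a real fall in scopoletin? The three required differences share samples and test the same effect, so a large ABCG37-specific drop should usually pass with 6 to 15 pools, while chance would rarely violate the two required non-differences. A modest drop, or export shared with ABCG36, could be excluded. I can distinguish these possibilities from no change by reading scopoletin's wild type/abcg37 and wild type/double ratios in the same data.

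I would conclude that, under these growth conditions and this iron supply, ABCG37 makes a selective contribution: a small set of detected compounds depends specifically on it for normal exudation. That probably means fewer than twenty compounds once adducts and fragments are grouped. The depleted ones are candidate substrates, pending identification and transport assays. Scopoletin probably doesn't depend strongly on ABCG37 alone here, although the protein may still be able to carry it.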